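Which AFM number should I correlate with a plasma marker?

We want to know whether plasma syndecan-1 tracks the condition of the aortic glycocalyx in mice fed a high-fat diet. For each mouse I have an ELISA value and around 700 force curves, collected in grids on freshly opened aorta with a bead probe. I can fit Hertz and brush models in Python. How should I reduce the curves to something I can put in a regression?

Most people would start with each mouse's median brush length. However, excised aorta is a mosaic of covered and bare sites, and bare ones also return a length because their stiffening with depth resembles a short brush on a stiff cell. The median mixes real lengths with artifacts. Your marker could appear to track thickness when it really tracks coated area, so separate the sites first.

Start by fitting F = (16/9)E√R δ^(3/2) twice per curve, near contact for a shallow modulus and near maximum force for a deep one. R is bead radius and δ is indentation. Don't filter on a modulus plateau, or you may lose the bare sites you need to count.

Next, calculate separation as h = Z₀ − Z + d + δ, where Z₀ is the deep fit's contact position, Z is piezo position increasing toward the sample, and d is deflection. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) within 0.2 < h/L < 0.9 for tentative length L and grafting density N.

Now comes the step that matters most. Fit a two-component Gaussian mixture to log deep modulus and log L, take the best of many random starts, and assign each curve to its likelier component. Long, soft sites are covered and keep L, N and the deep modulus. Short, stiff sites are bare and keep just the shallow modulus.

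You will always get two components, so look for real separation, patches on the label maps, and covered shallow moduli around 0.1–0.5 kPa. Validation is sparse and lacks staining, so also check that partial hyaluronidase treatment shifts membership toward bare while the centers stay similar.

Finally, with one point per mouse, regress your marker separately against covered fraction and geometric mean covered length. For a combined index, use covered fraction times mean covered-site NL. Show the separate plots too, since coverage can drop before length changes.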